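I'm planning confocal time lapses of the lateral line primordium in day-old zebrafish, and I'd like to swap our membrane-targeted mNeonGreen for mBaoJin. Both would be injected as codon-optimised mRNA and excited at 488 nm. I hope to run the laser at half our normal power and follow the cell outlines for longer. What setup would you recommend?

Don't halve the power. mBaoJin bleaches more slowly than mNeonGreen, but it is dimmer in these embryos, so you would lose signal twice over.

Co-inject each construct with membrane-targeted mScarlet3, image at identical settings, and compare background-subtracted green-to-red ratios per embryo. For mBaoJin, try your normal power divided by its brightness relative to mNeonGreen, then confirm that the signal returns and that bleaching and embryo health are acceptable.

My recommendation is to use mStayGold at your normal power instead. It gives about the same signal as mNeonGreen and fades much less.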